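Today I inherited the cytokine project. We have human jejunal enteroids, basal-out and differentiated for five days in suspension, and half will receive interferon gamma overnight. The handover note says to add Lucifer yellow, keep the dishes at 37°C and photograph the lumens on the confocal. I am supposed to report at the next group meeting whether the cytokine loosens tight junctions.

What should a healthy control look like? Its apical pumps point inward, and BCRP probably carries this dye, so it may well be bright. Counting glowing lumens as leaky could make interferon look protective. The evidence is slim and varies by lab, so I'll first check that our controls accumulate dye.

After confirming polarity and setting aside thin-walled, stem-like spheres, I'll give both groups 100 µM dye for about 30 minutes at 37°C. Then I'll follow some 40 enteroids each for 90 minutes with calcium present. My readout is retention, meaning the lumen-to-bath ratio divided by its value at the end of loading.

Last comes EDTA, exceeding the medium's divalent cations, for 30 minutes. I'll call an enteroid intact if it filled, stayed bright and then emptied, using untreated and EDTA controls to place the cutoff.

Interferon could also change transport, so I can't interpret a lumen that never fills. I'll include a dish with the BCRP inhibitor Ko143, and another with bath dye removed after loading to reveal slow leaks.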